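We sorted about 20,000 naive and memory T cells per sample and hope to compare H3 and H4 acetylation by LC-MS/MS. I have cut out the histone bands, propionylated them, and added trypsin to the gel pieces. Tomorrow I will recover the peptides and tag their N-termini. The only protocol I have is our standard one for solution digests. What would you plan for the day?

Change the tagging step, because 1% phenyl isocyanate (PIC) for an hour leaves gel-derived peptides partly untagged and can obscure faint acetylated forms. Increase the dose as well as the time, since time alone is unproven. Extract without formic acid and bring each sample to 10 µl in buffer at pH 8.5. Under a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile, then hold at 37 °C for 90 minutes. Evidence for the gain is limited, so first compare tagged and untagged peak areas from a spare band.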